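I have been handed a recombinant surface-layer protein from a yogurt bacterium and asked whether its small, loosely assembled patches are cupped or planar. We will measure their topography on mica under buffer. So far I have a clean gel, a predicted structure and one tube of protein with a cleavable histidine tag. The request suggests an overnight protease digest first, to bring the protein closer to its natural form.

I will skip the digest, because that tag can hold the patches just above the negatively charged mica, with room to bend. Without it they may not stick, and forcing them down with magnesium and extra protein could flatten any cups. I will deposit 50–100 ng at pH 6.5, where histidines begin to carry useful charge, and omit divalent cations. If the mica stays bare, I will try pH 6.0. Then I will profile isolated patches. The support for this comes from microcompartment proteins, so I should check any cupping with a different linker.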